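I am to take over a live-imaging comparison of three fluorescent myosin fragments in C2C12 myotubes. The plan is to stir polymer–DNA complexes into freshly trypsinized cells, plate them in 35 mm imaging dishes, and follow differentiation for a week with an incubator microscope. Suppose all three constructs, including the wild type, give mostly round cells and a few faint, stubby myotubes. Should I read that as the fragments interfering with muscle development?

Most people would first blame the constructs or plate more cells. But polymer transfection in suspension can itself leave C2C12 cultures looking like this, for unknown reasons, and extra cells don't fix it. So I couldn't pin that result on the fragments. I need to transfect attached myoblasts at about 95% confluence, replacing their medium with 200 µL serum-free DMEM before adding 200 µL of complexes. The full 400 µL matters, since half can lower expression. I'll run all three that way before judging any construct.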